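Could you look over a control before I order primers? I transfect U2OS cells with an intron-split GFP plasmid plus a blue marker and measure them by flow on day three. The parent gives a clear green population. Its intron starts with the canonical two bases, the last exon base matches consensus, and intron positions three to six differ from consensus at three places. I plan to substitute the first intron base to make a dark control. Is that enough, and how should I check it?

Your single substitution is a reasonable choice, so go ahead and order it.

Single donor mutants make poor dark controls when an overexpressed reporter has consensus flanks on both sides of the donor dinucleotide. That strong context probably keeps U1 pairing well enough for many cells to turn green. Your intron positions three to six already depart from consensus, so that support is missing. One donor change in this context should turn the reporter off, and I see no reason to add another.

I would follow the routine procedure.

1. Introduce the substitution into the exact parent plasmid you have been using, leaving the promoter and GFP coding region unchanged.

2. Sequence the whole expression cassette, so that a loss of fluorescence cannot be blamed on an accidental mutation elsewhere.

3. Transfect equal amounts of parent and mutant into parallel wells, each with the blue marker. Include untransfected cells and a marker-only well, using empty vector to equalize total DNA.

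4. On day three, gate on live, single, blue cells. Draw the GFP boundary using the marker-only sample and keep it fixed for the other wells.

5. Record the green percentage and the fluorescence intensity, and check that marker expression is comparable between parent and mutant. Poor delivery can otherwise pass for a good negative control.

6. Repeat with independent transfections. Accept the mutant if it consistently lies at background while the parent remains clearly positive.

I expect it to pass, although donors vary and this run is what confirms it for your intron. Flow will tell you only that the construct makes no detectable GFP. If you also want to say whether the intron is retained or another junction is used, run RT-PCR across it on DNase-treated RNA, include a control without reverse transcriptase, and sequence the products.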